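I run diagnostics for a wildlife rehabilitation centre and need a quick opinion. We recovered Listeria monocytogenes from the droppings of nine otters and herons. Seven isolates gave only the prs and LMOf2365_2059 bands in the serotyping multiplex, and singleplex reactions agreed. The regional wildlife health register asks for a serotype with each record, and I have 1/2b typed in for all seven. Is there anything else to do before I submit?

Change those entries to "PCR profile IIb, serotype unconfirmed" for now. Your animals feed in surface water, where two other groups give identical bands. These are the 4b clone ST782, which lacks LMOf2365_1900, and 1/2a strains that have shed lmo0737 and acquired LMOf2365_2059. Singleplex reactions only verify the same gene content. Send the cultures for complete O and H serotyping, or sequence them and infer serotype from core-genome relatedness to serotyped references. Identify the clone as well as the lineage, because ST782 and true 1/2b both belong to lineage I.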